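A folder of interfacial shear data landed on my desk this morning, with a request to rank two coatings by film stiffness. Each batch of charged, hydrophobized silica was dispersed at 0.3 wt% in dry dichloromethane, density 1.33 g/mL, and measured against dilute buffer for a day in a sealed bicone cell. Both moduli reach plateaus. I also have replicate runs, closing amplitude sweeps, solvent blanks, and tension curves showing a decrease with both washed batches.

Charged silica in an oil that takes up a little water makes me ask where aggregates would go. With a light oil such as octanol, the dispersion lies above the buffer. Incoming water can destabilize the particles, which then pile onto the interface and raise the apparent modulus whether or not they adsorb.

Here the oil's density is 1.33 g/mL, so it lies beneath the buffer. Silica is denser still. Even if water made it clump, it would sink to the bottom of the cell, away from the measuring plane. No sediment can build on this interface, and I have no reason to screen settling at different water contents or discard the later hours.

I'll do the ordinary comparison. I'll confirm that the signals are well above the solvent blanks, correct for drag from both liquids, and use the sweeps to verify that the time courses were recorded at linear strains. Then I'll average the plateau moduli for each coating and rank the films if the gap exceeds the scatter between replicates.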